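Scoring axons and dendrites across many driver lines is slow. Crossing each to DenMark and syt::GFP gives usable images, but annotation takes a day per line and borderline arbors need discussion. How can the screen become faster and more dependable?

I would replace hand annotation with an automated polarity score and review only the ambiguous arbors. Pilot it on images you have already scored.

1. Standardize new samples. Use one stock carrying both reporters, a fixed age and temperature, an nc82 counterstain and about five brains per line, imaged without saturation.
2. Batch register to JRC2018 with CMTK or ANTs, so that neuropil masks replace hand-drawn regions.
3. Segment the summed reporter channels in Fiji or ilastik, excluding somata and connecting tracts.
4. Subtract background and normalize each channel to its total within the cell type, which reduces the effect of driver strength. Score each arbor as syt divided by the sum of syt and DenMark.
5. Set cutoffs using neurons of known polarity, such as olfactory projection neurons. Start with above 0.7 for axonal, below 0.3 for dendritic and mixed in between.
6. Review calls that disagree between brains, plus a blinded 10 percent of the rest.

Accepting mixed as a result should end much of the discussion, since many fly arbors both send and receive. In peptidergic lines, syt::GFP may mainly follow dense-core vesicles and miss clear-vesicle synapses, so record low-scoring arbors as "input, output unresolved". Where the call matters, compare nsyb::GFP with a peptide stain.

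For identifiable cells, matching through NeuronBridge and reading polarity from the connectome can spare you the cross. Broad lines with overlapping cells need split-GAL4 or sparse labeling first, while Brp-short is a useful follow-up for the few borderline arbors that matter.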